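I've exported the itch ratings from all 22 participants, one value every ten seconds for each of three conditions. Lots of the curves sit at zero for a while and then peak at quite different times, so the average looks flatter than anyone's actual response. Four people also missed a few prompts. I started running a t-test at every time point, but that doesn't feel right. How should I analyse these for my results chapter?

Reduce each curve to a few summary measures and compare those, which avoids multiple testing and accommodates different peak times.

1. Interpolate gaps of one or two ratings linearly, and treat curves with long gaps as missing.
2. Make area under the curve, over a common window, your primary outcome. Add peak intensity, time to peak and duration. Non-responders score zero for area and peak but have no peak time.
3. Fit a mixed model with condition as a fixed effect and participant as a random intercept. Report Holm-corrected pairwise comparisons and confidence intervals. If zeros dominate, use Friedman and paired Wilcoxon tests.
4. Repeat without the four incomplete participants as a check.

Plot individual curves faintly behind each mean, so readers can see why it looks flat.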